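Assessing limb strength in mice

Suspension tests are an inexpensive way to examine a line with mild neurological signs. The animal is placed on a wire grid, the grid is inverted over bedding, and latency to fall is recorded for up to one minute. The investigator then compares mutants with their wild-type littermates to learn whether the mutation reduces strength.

Equal latencies can conceal a large deficit, whatever the sample size. Healthy mice roam the grid, whereas impaired mice may last just as long by remaining still, secured by hooked hind paws and a wrapped tail. Film and score these behaviors. If they differ between genotypes, or most animals reach the cutoff, use a single 3 mm rod above padding, where mice must raise their hindquarters to travel. Record lifting, travel and fall time in three 60-second trials, counting arrival at an end post as success. This task also demands coordination.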